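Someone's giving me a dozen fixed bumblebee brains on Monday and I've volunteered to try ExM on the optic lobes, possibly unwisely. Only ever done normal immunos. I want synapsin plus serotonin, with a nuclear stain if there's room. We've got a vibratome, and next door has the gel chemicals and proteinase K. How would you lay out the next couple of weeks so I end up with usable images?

I'd section, stain and then expand with standard proExM, which is mostly your normal immuno, allowing for a second antibody round after digestion. Pilot three brains and keep nine in PBS with 0.02% azide at 4 °C. Ask how they were fixed, since 4% PFA is ideal and glutaraldehyde complicates things. Check now that next door has acryloyl-X (AcX), because it anchors your antibodies.

1. On Monday, remove any remaining retina and sheath, embed in 5% agarose and cut 80 to 100 µm sections. Block overnight in PBS with 0.5% Triton and 5% goat serum.

2. From Tuesday to Friday, incubate at 4 °C in mouse anti-synapsin (3C11, about 1:25) and rabbit anti-serotonin (about 1:1000). Practise casting a blank gel meanwhile.

3. On Friday, wash well and add Alexa Fluor 488 and CF568 secondaries at 1:200 for the weekend. Avoid Alexa Fluor 647, which gelation largely destroys.

4. On Monday, wash and take confocal images to check staining and measure expansion later. Only continue with bright sections. Remove the agarose and anchor overnight in 0.1 mg/ml AcX at room temperature.

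5. On Tuesday, soak in gelling solution, including 4-hydroxy-TEMPO and with APS added last, for 30 minutes at 4 °C. Polymerise between spaced coverslips for two hours at 37 °C. Digest overnight at room temperature in 8 U/ml proteinase K.

6. On Wednesday, wash out the protease with PBS and take one gel straight to step 7. Unless it's already bright enough, repeat the primaries and then the secondaries on the rest, at the same dilutions for at least two days each at 4 °C, washing after each. Digestion costs signal but can leave enough for fresh antibodies to bind. Serotonin is less certain to benefit than synapsin, so compare with that first gel and a no-primary control.

7. On Monday, stain with 1 µg/ml DAPI in PBS, then expand through four 20-minute water changes, expecting roughly three- to fourfold. Image tissue side down on poly-lysine-coated glass, ideally with a water objective.

8. On Tuesday, start the next batch with whatever you've learned, allowing it another ten days, or fifteen with restaining.

Tearing usually means leftover cuticle or incomplete digestion, so clean more carefully and digest longer. If the signal is still dim, use more antibody and fresh AcX, or image in PBS at about twofold expansion. Cut an asymmetric corner on each gel, because the tissue becomes almost invisible.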